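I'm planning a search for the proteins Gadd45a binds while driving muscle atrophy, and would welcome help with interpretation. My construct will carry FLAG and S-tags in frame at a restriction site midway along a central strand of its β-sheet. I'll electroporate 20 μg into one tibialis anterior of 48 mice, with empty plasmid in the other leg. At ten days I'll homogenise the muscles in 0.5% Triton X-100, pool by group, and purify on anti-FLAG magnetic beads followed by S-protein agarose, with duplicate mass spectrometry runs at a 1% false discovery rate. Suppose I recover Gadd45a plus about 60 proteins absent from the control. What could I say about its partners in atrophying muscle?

The position of your tags matters most here. Gadd45a is a small, compact protein whose central β-sheet is packed between helices. A central strand is hydrogen-bonded to neighbours on both sides and contributes side chains to the core. FLAG and S-tag together add at least 23 residues, many of them charged. A terminus or surface loop might accommodate that, but an insertion midway along this strand will very probably disrupt the fold and abolish atrophy activity. Both tags work as short peptides, so you could still purify the bait and identify it convincingly.

The empty-plasmid leg would not cancel this error. It accounts for electroporation injury and proteins that stick to the resins, but contains no overexpressed, misfolded protein. Chaperones, ubiquitin-proteasome components and proteins that stick to exposed hydrophobic surfaces would follow your bait through both purifications and be absent from the control. They could account for much of a list of 60, and the degradation machinery would look deceptively relevant to atrophy. Duplicate runs and the 1% false discovery rate support the proteins' identities, but say nothing about whether native Gadd45a binds them.

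You could therefore say only that these proteins copurify with an insertion mutant that is probably misfolded, from muscle that may not be undergoing Gadd45a-driven atrophy. Real partners could well be missing. Before committing 48 mice, move the tags to a terminus with a flexible linker, with the flexible N-terminus a sensible first choice. In a small pilot, check that the protein is soluble, reaches myonuclei and reduces fibre size at ten days about as much as untagged Gadd45a. Then run the purification, ideally alongside an unrelated tagged protein at similar abundance. Those hits would be credible candidates to confirm by reciprocal pulldown and by testing whether their knockdown blunts the atrophy.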